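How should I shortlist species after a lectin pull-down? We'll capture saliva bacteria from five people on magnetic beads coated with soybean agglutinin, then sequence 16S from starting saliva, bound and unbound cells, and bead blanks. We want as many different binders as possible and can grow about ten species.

**Best answer:** Watch for any step that makes a baseline measurement compulsory. When eligibility rests on something that true positives can lack, a whole class vanishes untested. Protein surveys of algal oil droplets show this: insist on enrichment and you can lose a real coat protein.

Requiring detection in starting saliva could similarly cost you rare binders that the beads concentrate. It happens with fluorescent lectin sorting, so I'd suspect it with beads.

Score only the well-measured taxa, but keep an unscored list of those that recur in bound fractions while undetected in saliva. Demote any at similar levels in blanks or matched unbound samples. An organism that looks like a skin or water contaminant may still bind, so grow candidates from both lists and check whether free GalNAc blocks their lectin staining.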